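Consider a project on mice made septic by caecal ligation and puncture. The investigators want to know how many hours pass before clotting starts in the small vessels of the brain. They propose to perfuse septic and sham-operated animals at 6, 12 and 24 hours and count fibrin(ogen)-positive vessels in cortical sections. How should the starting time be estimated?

Begin with a known case. In IL-10 knockout mice carrying Plasmodium chabaudi, brief, flowing coagula are visible in the living cortex on day 3, while perfused sections yield only a faint, uncertain signal. Both methods detect thrombi by day 7, when many have stopped moving. Clotting can therefore precede a convincing section.

Let T be the true onset and S the first time that sections show more clots than controls do. A clot must exist before it can be stained, so T ≤ S. Treating T as later than the previous negative sample requires a further assumption, that sections detect the earliest clots. This fails in the malaria model and needs testing in sepsis.

Now let L be the first time that live recordings show an excess. By the same argument, T ≤ min(L, S). If L comes earlier, sections alone are late by at least S − L. This holds whatever causes the gap. Perfusion might remove loose material, or slices might miss infrequent events, so unperfused sections cannot be assumed to supply L.

The procedure follows.

1. Prepare septic and sham groups alike. At 48 and again at 24 hours before imaging, deliver 100 µL of 1.5 mg/mL Alexa 488 fibrinogen by vein. Label plasma with 4 mL/kg of 2% Evans blue intraperitoneally, and leave out heparin to be safe.
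2. Choose times that start well before the suspected onset, such as 1 and 3 hours, followed by the original schedule.
3. Anaesthetise each mouse and thin its skull. Collect two-photon stacks from 4–6 fields and time series running 15–45 minutes.
4. Score bright aggregates blind, whether passing or fixed, and take the first excess over shams as L. Stacks cover 50–200 µm of depth, so L describes superficial vessels.
5. If the first session is already positive, move the schedule earlier.

For this project, start recording one hour after surgery and report that clotting has begun by the earlier of L and S.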